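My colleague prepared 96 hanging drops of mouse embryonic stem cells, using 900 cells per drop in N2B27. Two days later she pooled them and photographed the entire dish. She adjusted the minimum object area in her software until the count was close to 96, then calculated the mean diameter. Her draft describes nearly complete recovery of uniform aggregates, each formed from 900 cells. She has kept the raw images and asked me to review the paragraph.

The agreement with 96 cannot demonstrate recovery, because the filter was tuned to produce it. The target is also inappropriate. One aggregate per drop is reasonable with serum and LIF, whereas these N2B27 cultures typically generate several, large and small. Her filter probably selected the largest, making the population look bigger in diameter and more consistent than it was.

She should reanalyse the raw images, distinguishing debris by appearance and retaining small aggregates, and present every diameter. The claims about recovery and 900 founding cells should come out.

Pooling erased the per-drop counts, so she needs a repeat with about ten drops photographed while still hanging. This also tests the behaviour in her line, which matters because the evidence for it is slender. Their average count, k, puts mean founding cells at 900/k or fewer. It also predicts a harvest of 96 × k × the recovered fraction. Falling well short would point to lost, fused or filtered aggregates.

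If her next experiment requires uniformity, she should seed non-adherent, round-bottomed wells and confirm one aggregate in each at 48 hours.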